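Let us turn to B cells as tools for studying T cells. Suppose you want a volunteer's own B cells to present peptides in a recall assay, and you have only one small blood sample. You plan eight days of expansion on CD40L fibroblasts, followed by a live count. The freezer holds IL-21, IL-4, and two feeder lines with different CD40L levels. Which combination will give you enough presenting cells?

Many of you will choose both cytokines and the stronger line, reasoning that helpful signals add up. Yet that can be the poorest option. With IL-21 present, as little as 1 ng/mL IL-4 can leave fewer cells alive, and intense CD40L makes matters worse. Perhaps CD40 pushes division while switching creates DNA breaks that call for a pause, though that explanation is untested.

You have no use for IgE here, so begin with 10 ng/mL IL-21 and no IL-4. The strong line should then carry no survival penalty. A classmate who does want IgE should choose the weak line, use around four feeders per B cell, and give a small IL-4 dose once, at seeding.

How would you check? Grow all four combinations of line and IL-4, present or absent, in replicate from several volunteers. Count live B cells and compare the lines within each medium, because averaging across media conceals the interaction. Do this yourselves, since the supporting evidence is narrow. Test peptide presentation as well, because a count cannot establish function.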